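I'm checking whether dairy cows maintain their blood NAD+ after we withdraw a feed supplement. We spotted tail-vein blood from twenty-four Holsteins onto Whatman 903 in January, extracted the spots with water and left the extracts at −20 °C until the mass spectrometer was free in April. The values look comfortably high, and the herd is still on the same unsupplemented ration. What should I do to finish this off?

Sample the herd again before concluding anything. Although NAD+ drops on paper, it can double or nearly triple in frozen water extracts, so your high values cannot rule out depletion. Nothing added now will restore the original concentrations.

This time, spot onto guanidinium-coated cards, keep them chilled and extract soon, including labelled internal standard. Either run the extracts straight away or add 200 µL of acetonitrile per 100 µL before freezing.

The effect is not established in cattle, so compare several cows' stored extracts with their immediately extracted blood, looking for gains as well as losses.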